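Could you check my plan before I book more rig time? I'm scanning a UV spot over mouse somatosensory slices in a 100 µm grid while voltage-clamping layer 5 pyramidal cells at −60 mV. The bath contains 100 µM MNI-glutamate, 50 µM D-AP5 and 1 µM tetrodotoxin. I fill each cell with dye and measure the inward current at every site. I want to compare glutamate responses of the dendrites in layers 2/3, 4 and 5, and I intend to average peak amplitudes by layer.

Go ahead with ordinary maps and average by layer as you intended. Uncaging maps can read low when they depend on making presynaptic neurons fire. In those experiments, the flash also recruits parvalbumin interneurons, which spike sooner and seem to suppress the excitatory cells around them, so it pays to silence them with halorhodopsin. Your bath contains tetrodotoxin, however. Neither cell type can spike, and your signal comes from glutamate acting directly on the recorded neuron. Silencing would have nothing to recover.

First confirm that the toxin has abolished action potentials. Keep pulse duration and power at the sample constant, visit sites in shuffled order, and allow several seconds between flashes. Subtract the preflash baseline and measure the peak of each response. Keep the currents that begin within 3 ms, since these direct responses are what you want.

Then align the grid with your dye fill and compare layers within each cell. Account for how much dendrite lies under each spot, and remember that distant currents are attenuated on their way to the soma.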